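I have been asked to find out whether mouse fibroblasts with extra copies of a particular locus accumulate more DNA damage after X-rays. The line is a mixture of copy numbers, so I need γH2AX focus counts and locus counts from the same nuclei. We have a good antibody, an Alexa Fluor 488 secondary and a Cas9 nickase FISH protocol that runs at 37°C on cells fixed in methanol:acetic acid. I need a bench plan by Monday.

Most people would fix as the FISH protocol says and add antibodies afterwards. But that fixative extracts histones, so I would lose most foci after heavy damage and nearly all after mild damage. Staining already completed on methanol-fixed cells survives the acid, so both antibodies must go on first.

1. I will fix in prechilled 100% methanol for 5 minutes at −20°C and wash in PBS.
2. I will block in 1% BSA, apply the primary overnight at 4°C, wash, and apply the fluorescent secondary for one hour at room temperature.
3. After washing, I will refix in fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C and wash three times in PBS.
4. I will carry out nickase binding, helicase unwinding and probe hybridization at 37°C.

I won't add formaldehyde. The staining holds without it, and crosslinks would probably obstruct Cas9.

Counts should stay near their methanol-only values, so I will start with about 50 cells per condition per replicate and adjust for the variance. Contrast could drop to about a third, and measured colocalization can fall too. I will therefore set thresholds on fully processed coverslips and compare conditions only within this protocol.

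The supporting evidence is thin and comes from human lines, and other labs report mixed results. Before the real run, I will compare methanol alone, acid before staining and acid after staining, using 0, 1, 10 and 100 μM etoposide for two hours. Acid after staining should match the methanol-only response, with low doses exposing any loss best. H2B should follow the DNA stain, whereas a diffuse rim would suggest extraction. Visible 53BP1 would prove little, since it lingers faintly even when histones are gone. Finally, I will recount after the complete FISH procedure, because surviving the acid does not guarantee surviving everything that follows.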